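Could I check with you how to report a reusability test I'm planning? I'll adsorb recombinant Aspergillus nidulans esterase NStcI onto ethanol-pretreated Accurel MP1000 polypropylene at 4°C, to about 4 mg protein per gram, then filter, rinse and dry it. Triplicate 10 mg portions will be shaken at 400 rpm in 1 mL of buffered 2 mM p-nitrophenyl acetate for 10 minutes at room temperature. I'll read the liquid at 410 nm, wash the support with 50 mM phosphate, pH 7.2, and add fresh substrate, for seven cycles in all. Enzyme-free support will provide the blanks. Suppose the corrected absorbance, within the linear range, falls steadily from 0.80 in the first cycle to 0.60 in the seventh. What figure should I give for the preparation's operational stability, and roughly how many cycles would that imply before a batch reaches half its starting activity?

The p-nitrophenyl acetate assay was developed for soluble enzymes and assumes that the product stays in solution at constant pH. Porous polypropylene could retain some p-nitrophenol, which enzyme-free blanks would not correct. However, the product is fairly polar and partly ionised, and there is only 10 mg of support per millilitre. A constant fractional loss cancels between cycles, so uptake would have to grow by about a quarter of the signal to explain the decline, which is unlikely. Conversion is only roughly 4%, so substrate depletion and acidification are minor.

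Adsorbed enzyme could also wash off. Hydrophobic binding usually withstands mild phosphate buffer, but leaching could account for some of the decline. That would change its explanation without changing the figure, because operational stability includes both desorption and inactivation.

The preparation should be reported as retaining 75% of its initial activity in the seventh 10-minute cycle under these conditions. Seven cycles span six intervals, so first-order decay gives a loss of about 4.7% per cycle and a half-life of 14 to 15 reuses, reaching half activity around cycle 15 or 16. A linear decline would reach it at cycle 13. Roughly 15 cycles is therefore reasonable, labelled as an extrapolation.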